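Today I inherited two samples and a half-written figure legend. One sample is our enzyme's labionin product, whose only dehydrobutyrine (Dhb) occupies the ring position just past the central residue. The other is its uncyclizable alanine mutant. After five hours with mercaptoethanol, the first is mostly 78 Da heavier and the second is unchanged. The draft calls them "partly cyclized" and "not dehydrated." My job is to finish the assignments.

Both labels could be wrong. Linear Dhb barely reacts under mild conditions, while an adjacent labionin can activate it despite the bulk, probably by distorting it. Two correct products could look exactly like this. I'll check the mutant's untreated mass for water loss, then verify labionin through iodoacetamide, fragmentation and derivatized hydrolysate analysis. Next I'll repeat the labeling with 10 mM thiol at pH 8.0 and 37 °C, looking for one adduct rising between hours one and five. With precedent from just one scaffold, I want those checks before writing "activated Dhb."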